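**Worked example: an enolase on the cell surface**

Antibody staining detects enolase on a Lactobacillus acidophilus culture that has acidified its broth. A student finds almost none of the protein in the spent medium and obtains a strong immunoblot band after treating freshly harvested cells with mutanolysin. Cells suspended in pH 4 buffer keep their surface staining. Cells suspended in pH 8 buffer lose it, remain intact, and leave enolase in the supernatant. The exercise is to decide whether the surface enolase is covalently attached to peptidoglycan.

Digesting a bacterial wall releases proteins whether they were bonded to it, adsorbed on it or trapped within it. A mutanolysin band therefore cannot identify the type of attachment. This causes trouble when a protein resists detergent and salt and that resistance is taken as proof of a covalent bond. Such a claim needs support from a sorting-motif mutant, a strain without any sortase, or analysis of the linkage.

The student's enolase, however, leaves intact cells in pH 8 buffer. Conditions this gentle do not break the amide bond that anchors a protein to peptidoglycan. There is no failure of extraction to explain, and the wash can be read at face value. The work is completed in the customary way.

1. Harvest a fresh culture, keep the medium, and divide the cells into equal portions.
2. Incubate one portion in each buffer for the same time and at the same temperature. Digest a third with mutanolysin in 0.5 M sucrose containing protease inhibitors.
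3. Centrifuge the samples and collect the supernatants without disturbing the pellets.
4. Calculate cell equivalents by multiplying optical density by culture volume, and load the same amount in each lane. For example, material from 1 mL at an optical density of 1.0 matches material from 2 mL at 0.5.
5. Blot with a validated antibody. Because enolase is also abundant inside the cell, confirm that a strictly cytoplasmic marker is absent from the washes.
6. Compare the two buffers, checking that the appearance of soluble enolase accompanies the loss of surface staining. Enolase remaining in a whole-cell lysate is expected from the internal pool.

The appropriate conclusion is that surface enolase is held non-covalently, in a manner that depends on pH. Its appearance in the mutanolysin extract is consistent with that answer, and neither sortase mutants nor linkage chemistry is required.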